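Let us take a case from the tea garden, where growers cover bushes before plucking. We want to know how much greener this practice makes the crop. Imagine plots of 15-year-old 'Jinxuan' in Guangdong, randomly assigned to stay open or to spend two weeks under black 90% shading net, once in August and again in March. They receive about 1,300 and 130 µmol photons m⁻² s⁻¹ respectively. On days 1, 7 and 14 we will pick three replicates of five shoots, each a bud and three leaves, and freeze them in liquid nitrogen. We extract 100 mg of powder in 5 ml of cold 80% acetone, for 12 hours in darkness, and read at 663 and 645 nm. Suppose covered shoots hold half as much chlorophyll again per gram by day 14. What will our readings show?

If this comparison gave a wrong answer despite clean blanks and tight replicates, the first place to look would be the photometer. Assuming roughly 1 mg of chlorophyll per gram of fresh shoot, the extract holds 20 µg/ml, giving an absorbance near 1.2 at 663 nm in a 1 cm cell, and about 1.8 after shading. Stray light of 0.1% would lower the higher reading by less than 2%. Greener material reading well above 2 would be compressed more, but routine dilution removes that risk.

Further back, pigment could degrade or remain in the powder. Cold, dark extraction of finely ground tissue limits both, and losses would have to differ between treatments by about a third to erase the effect, which is unlikely.

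The nets also change temperature and humidity, but those changes belong to the practice being tested and cannot invalidate its measured effect.

By day 14, covered shoots should therefore give about 1.5 times the calculated chlorophyll of open shoots, with little difference expected on day 1. Both absorbances will rise, 645 nm perhaps proportionally more because shade favours chlorophyll b. Clarify the extracts, dilute about threefold, and calculate total chlorophyll in mg/l as 20.2 × A645 + 8.02 × A663, correcting for dilution.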